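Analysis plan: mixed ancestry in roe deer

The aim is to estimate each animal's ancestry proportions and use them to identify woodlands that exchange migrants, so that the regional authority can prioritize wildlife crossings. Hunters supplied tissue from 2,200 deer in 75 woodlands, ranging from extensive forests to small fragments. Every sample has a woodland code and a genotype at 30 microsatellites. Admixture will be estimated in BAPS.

Genotypes like these arise as woodland herds drift apart while still trading migrants, which can leave small populations only slightly different from their neighbours. Admixture is estimated relative to previously inferred clusters, so an overlooked population would have its ancestry credited to others. In a sample this large, a modest maximum K can cause that omission repeatedly, because it also coarsens the initial partition. We will therefore settle the clusters first.

1. We will cluster woodlands in ten runs at K = 30, taking the best log marginal likelihood as a reference.
2. We will cluster individuals using identical animals, loci and model. Since the woodland solution is one possible partition of deer, a lower score will count as search failure.
3. We will replicate at maxima of 100, 300, 500 and higher, stopping only when scores have attained the reference and ceased improving. If available, initialization from the woodland solution will also be used.
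4. We will compare memberships and estimate admixture from the best-scoring partition, reporting all maxima and scores.

Passing the reference does not guarantee the global optimum, and we will screen small clusters for family groups.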